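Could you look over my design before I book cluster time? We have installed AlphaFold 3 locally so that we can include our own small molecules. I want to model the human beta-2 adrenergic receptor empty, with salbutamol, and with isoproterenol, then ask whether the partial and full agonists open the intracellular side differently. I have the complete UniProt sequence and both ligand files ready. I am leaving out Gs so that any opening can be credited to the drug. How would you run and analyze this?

The usual approach is to submit the whole sequence and disregard whatever has low confidence, but that does not ensure an empty Gs site. AlphaFold 3 can tuck the receptor's long, disordered C-terminal tail into it and arrange the helices accordingly. You could credit a drug with opening caused by the tail, or lose a difference because all three conditions are propped open. Deleting those atoms later moves nothing back, so the tail has to come out of the input.

First, run the complete sequence as a diagnostic. Count the models with tail residues in the cavity and see whether they are wider than the others. Evidence for this behavior is limited, and I cannot give you a rate for your receptor.

Second, make the sequence you will actually interpret. End it just beyond helix 8, using crystal structures and the fall in pLDDT as guides. Verify that this helix remains folded, and try a second endpoint a few residues away.

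Third, use that identical chain in all three conditions. Your receptor has no cleaved signal peptide to remove, but note whether its N-terminus strays into the ligand pocket. Request 20 seeds and five samples per seed for each condition.

Fourth, extract Cα distances for generic positions 3.50 to 6.36 and 5.58 to 8.47, and for two pairs spanning the drug pocket. Make a two-dimensional histogram for each face, overlaying known active and inactive structures.

Fifth, compare long and short chains within each condition. Opening lost on shortening points to the tail. Even the empty, shortened receptor may stay open through training bias.

Finally, compare drugs using the short chain. Do not read the fraction of open models as efficacy or an equilibrium population, and check any difference with a conformational sensor. If you later study phosphorylation-dependent arrestin binding, restore the receptor's tail and remove arrestin's autoinhibitory C-terminus.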